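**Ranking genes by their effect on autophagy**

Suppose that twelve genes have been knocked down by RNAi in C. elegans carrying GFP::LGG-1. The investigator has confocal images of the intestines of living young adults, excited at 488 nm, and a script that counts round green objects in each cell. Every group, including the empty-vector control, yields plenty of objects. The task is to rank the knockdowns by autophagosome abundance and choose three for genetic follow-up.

The adult intestine is full of granules that fluoresce without any tag and resemble autophagosomes. A ranking from live counts may therefore reflect changes in granules, which subtracting one shared blank cannot correct.

Remove that signal before counting. Rinse the worms without levamisole, add about 1 ml of plain water at 95°C, and cool promptly. Try a few seconds to a minute, and adopt the shortest exposure that works. Granule fluorescence at 488 and 561 nm nearly disappears, while GFP anchored in autophagic membranes generally stays bright and in place.

The supporting evidence is limited and qualitative, so image live and fixed worms, tagged and untagged, in one session with identical settings. In untagged intestines, (fixed − background)/(live − background) should be far below one for each knockdown. In tagged ones, confirm brightness and pattern between granules.

Now count puncta per unit of cytoplasmic area and rank the genes. Exclude the lumen, which heat rounds. Avoid normalizing to diffuse GFP, because soluble reporters are poorly preserved, as are peripheral membrane, nuclear interior and mitochondrial ones.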